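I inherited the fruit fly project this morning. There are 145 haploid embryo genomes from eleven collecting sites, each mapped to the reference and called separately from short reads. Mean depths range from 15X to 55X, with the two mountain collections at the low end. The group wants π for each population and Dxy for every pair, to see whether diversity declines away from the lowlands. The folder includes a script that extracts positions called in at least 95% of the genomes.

The mountain flies could look uniform simply because they are shallow. Low depth pulls a consensus toward the reference, probably through poor mapping of divergent reads and callers favoring the reference allele. The script might flatten that trend, but variable sites fail most often, so across this many genomes it could discard most variation and leave reference-like sequence. I should select genomes by depth and live with gaps.

First I'll mask each genome separately, excluding reads below mapping quality 20, calls below consensus quality 30, heterozygous calls, positions within 5 bp of indels, and long tracts shared with relatives. Pairwise distance will be differences divided by sites called in both genomes, invariant ones included.

Next comes the decision that matters most. I'll plot depth against distance to the reference and mean distance to a fixed panel. The panel must be about equally related to all my populations, or ancestry could pass for a depth effect. My cutoff goes where the curve flattens. The evidence behind this approach comes from one species, so I need my own curve.

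With genomes above the cutoff, I'll average distances within populations for π and between them for Dxy, arm by arm. If a mountain population has fewer than two deep genomes, I'll report its π divided by that of similar-depth genomes from one well-sampled population, over identical regions.

Then I'll replot. If the leftover trend rivals the population differences, I can multiply distances by f(standard depth)/f(observed depth), with f the fitted curve.

To assess the old script, I'll raise its required call fraction gradually while tracking polymorphic sites, π and reference distance. Falling per-site values would mean it selectively removes variation.

Finally, I'll recalculate without admixed tracts and inverted chromosomes. My write-up will stress relative comparisons, since even deep genomes may understate absolute diversity.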